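How can an enzyme work hard and leave nothing to show for it? Assay a carboxylase in hot, crude extract, and its product may be hydrolysed as quickly as it appears. Your chromatograph misses the acid that is released, and you record little or no activity.

Things can also appear unbidden. Isolate unpaired ribosomes from certain bacteria, dialyse them, and the electron microscope shows plenty of pairs, probably because a coupling protein has gone on recruiting partners. In each case, the experimenter has overlooked what the sample does on its own.

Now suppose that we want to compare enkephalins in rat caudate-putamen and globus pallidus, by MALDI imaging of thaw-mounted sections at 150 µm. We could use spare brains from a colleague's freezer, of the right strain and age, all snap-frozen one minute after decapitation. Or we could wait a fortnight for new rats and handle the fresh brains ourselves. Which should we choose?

Notice that the banked specimens hold the target alongside something that can still transform it. Give such a mixture any opportunity, and you lose the early form and gain later ones. Enkephalin is our vanishing enzyme product, and its fragments are our unexpected ribosome pairs. Peptidases make them before the tissue freezes, and probably again when it thaws. As it happens, the loss is uneven: enkephalins stay visible in the globus pallidus but almost disappear from the caudate-putamen. We would get the anatomy wrong.

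So wait for the rats. Freezing alone, even that quickly, won't preserve these peptides. Put each fresh brain into a conductive stabilizer at 95 °C within a minute, heat it to the core, and freeze it afterwards. You pay with a little flattening and some small holes, tolerable at 150 µm, and gain two- to sixfold in signal for many intact peptides.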